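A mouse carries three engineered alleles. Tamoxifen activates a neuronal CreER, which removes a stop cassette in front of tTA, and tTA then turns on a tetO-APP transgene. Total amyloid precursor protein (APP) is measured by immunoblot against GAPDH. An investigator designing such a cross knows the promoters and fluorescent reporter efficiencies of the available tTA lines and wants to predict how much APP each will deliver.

Start with ROSA-LNL-tTA, and allow for zero transgene output in any untested combination. The reason follows from how the signal arises.

Let E be endogenous APP. Suppose a fraction r of neurons excises the stop cassette, a fraction t of those makes enough tTA, and the responder would add an amount A if all neurons did both. Total APP is approximately E + rtA, so fold expression is

F = 1 + rtA/E.

A stronger promoter cannot guarantee any of these factors, and reporter efficiency reflects their values with other partners. If one factor vanishes, F equals 1 however large the others are. Scaling between converters therefore fails. With neuronal CreER and tetO-APP, provisionally expect F near 1 for the CAG-driven ztTA and around 2 to 3 for ROSA-LNL-tTA.

Which factor fails is unknown, and the evidence is from a single laboratory. Before expanding, test about four induced triples for human APP with 6E10 and a positive lysate. Then obtain F with Y188 by dividing each APP/GAPDH ratio by the nontransgenic mean.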